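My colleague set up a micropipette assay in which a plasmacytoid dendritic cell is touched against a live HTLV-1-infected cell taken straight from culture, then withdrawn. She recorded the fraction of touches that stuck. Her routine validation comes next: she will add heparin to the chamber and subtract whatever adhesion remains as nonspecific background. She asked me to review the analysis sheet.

Cells taken straight from culture still carry their virus in an intact surface matrix. Heparin probably cannot compete there and may bridge the two cells, so her supposed background could exceed her signal.

She should drop the subtraction and use the envelope's receptor-binding domain as the inhibition control. Then she should compare adhesions per touch across heparin doses, including zero, holding donor, line and contact time constant. An increase is likely, though support is slim enough to require that check. Interferon and transmission each need their own assay.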